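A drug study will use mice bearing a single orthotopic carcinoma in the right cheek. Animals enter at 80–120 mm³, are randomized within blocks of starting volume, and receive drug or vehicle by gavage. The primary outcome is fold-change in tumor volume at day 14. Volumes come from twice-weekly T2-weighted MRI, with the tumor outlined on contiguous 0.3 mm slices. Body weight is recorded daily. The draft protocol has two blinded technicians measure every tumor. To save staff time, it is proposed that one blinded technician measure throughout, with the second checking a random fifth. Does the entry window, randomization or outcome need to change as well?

A tumor of 80 to 120 mm³ is roughly 5 to 6 mm across if approximately round, so it spans about eighteen to twenty slices at entry. That is ample sampling for volumetry, and uncertainty in the end slices should contribute little to the total.

Does the cheek undermine the usual measurement conventions? Entry windows and fold-change are familiar from flank tumors, which are accessible and regular enough for calipers and an ellipsoid formula. A cheek tumor can grow inward and take an irregular shape, which would make that formula unreliable. Here, however, contiguous MRI outlines capture the deep portion and assume no shape, so that concern does not apply.

The cheek also differs from the flank because a growing tumor can interfere with eating. Gavage makes the dose independent of food intake, and daily weights will reveal animals that are struggling. Nothing about that is altered by the number of people outlining the scans.

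Could fold-change mislead? It becomes unstable when baselines are tiny or vary widely. These baselines are well resolved and differ by at most a factor of 1.5, and randomizing within blocks of starting volume balances them between arms. Each mouse contributes one tumor, so the unit randomized is also the unit analyzed.

What is lost with one reader, then? Averaging two outlines reduces random error somewhat, but at this resolution that error is likely to be small beside differences in growth between mice. A consistent proportional tendency to outline generously cancels in the ratio, and blinding keeps expectations from favoring either arm. The same person will measure both baseline and day 14, while the random fifth gives an estimate of agreement. The images also remain available to reread.

Adopt the proposal for one blinded technician with a second checking a random fifth, and leave the entry window, randomization and primary outcome as they are.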